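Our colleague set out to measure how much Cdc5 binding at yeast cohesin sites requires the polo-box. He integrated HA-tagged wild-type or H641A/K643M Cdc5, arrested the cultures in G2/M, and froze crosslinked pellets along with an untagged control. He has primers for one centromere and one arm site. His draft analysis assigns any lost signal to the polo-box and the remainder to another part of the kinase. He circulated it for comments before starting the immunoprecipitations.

Add an allele that disrupts the peptide-binding cleft before interpreting anything. The best single choice is W517F/V518A/L530A, which nearly abolishes both recruitment and Scc1 pulldown. W517F/H641A/K643M also removes almost all recruitment. The present allele changes only the phosphate pincer and can be expected to keep roughly 50–70% of the signal, despite binding phosphopeptides poorly in vitro. The draft would therefore credit most of a docking-dependent signal to some other mechanism. That range is approximate and rests on limited evidence, so keep the pincer strain for a direct comparison.

The rest of the work should proceed as follows.

1. Express each tagged allele from the native promoter in a strain with repressible wild-type CDC5. The triple cleft mutant cannot keep cells growing.
2. Grow fresh cultures and arrest them in G1. Repress the wild-type copy for about 30 minutes, then release into a G2/M arrest with repression maintained.
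3. Assay several cohesin sites on chromosome arms. The centromere is a weak reporter because it has little Cdc5 relative to cohesin.
4. Express each measurement as ChIP/input, and find the retained fraction site by site: (mutant − untagged)/(wild type − untagged).
5. Confirm that mutant and wild-type proteins are equally abundant. Changing hydrophobic residues could disturb folding, so signal loss alone does not establish a need for phosphorylation.
6. Test the partner by replacing candidate priming residues with alanine in groups. Removing only Scc1's Cdk consensus sites leaves recruitment intact, so include the combined mutation of serines 183, 194, 195, 219 and 220, which removes Cdc5 from cohesin sites. Verify that the altered Scc1 still occupies chromosomes.

A separate recruitment route becomes worth discussing where signal withstands the cleft mutation, as it does near telomeres. Signal that withstands only the pincer mutation does not justify that claim.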